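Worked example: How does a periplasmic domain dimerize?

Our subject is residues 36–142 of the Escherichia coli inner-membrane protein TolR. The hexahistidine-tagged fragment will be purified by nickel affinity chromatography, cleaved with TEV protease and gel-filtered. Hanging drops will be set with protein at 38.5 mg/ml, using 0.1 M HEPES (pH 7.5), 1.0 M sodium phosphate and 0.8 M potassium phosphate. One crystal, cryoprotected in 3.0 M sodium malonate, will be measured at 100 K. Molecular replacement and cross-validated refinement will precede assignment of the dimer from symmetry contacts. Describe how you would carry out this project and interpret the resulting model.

I would start by noting the cleaved fragment's gel-filtration position, expecting roughly 12 kDa per chain and 24 kDa for a dimer. After collecting data, I would search with a single TolR core, build the termini into unbiased density, refine against free R and generate the symmetry mates.

If all that looked fine and my dimer were still wrong, where would I have slipped? Refinement tests what is in the crystal, so the unprotected step is deciding which contact is biological. In particular, terminal strands might exchange between neighbours at high protein and salt concentrations, giving a convincing interface absent from solution.

How likely is that here? My protein is roughly 3 mM, which sounds high, but TolR is already a dimer in its membrane complex. One partner tethered within about 5 nm is also at millimolar concentration. The construct runs from the end of the membrane helix to the natural C-terminus, so I have not cut into the fold and left it needing a replacement strand. Concentrated phosphate generally stabilizes folded assemblies, and a brief malonate soak is unlikely to rethread chains while preserving diffraction. An artefact would require an existing dimer to open and rebuild itself, whereas crystallizing that dimer intact is much simpler. Exchanged strands alone would not make me suspicious.

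Could I just choose the wrong neighbour? Ordinary packing contacts typically bury a few hundred square ångströms per chain, while an intertwined dimer should bury well over a thousand, so I expect a clear choice.

I would proceed as planned and assign the twofold-related pair with the extensive, conserved hydrophobic interface and continuous sheet hydrogen bonding, tracing any exchanged strands in omit maps. With dimer-like gel filtration, I would read that model, including any swap, as the domain's real dimer, representing one state of a protein that may rearrange during its working cycle.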